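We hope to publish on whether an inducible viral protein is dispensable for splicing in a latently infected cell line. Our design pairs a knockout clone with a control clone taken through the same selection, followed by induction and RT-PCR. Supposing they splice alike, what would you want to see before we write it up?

I'd want the parental line induced beside them. A working control can be badly short of protein, as Cas9-only BCBL-1 clones are for ORF57, and that could mask targets.

Blot against serially diluted parental lysate, confirm induction with a marker, and compare spliced fractions in all three, including several known targets. When the control is low and only the parent differs from the knockout, try titrating the protein back. Otherwise, test compensation, starting with rapid depletion in the parent. Write "dispensable under these conditions" only if control expression is parental, known targets respond and depletion agrees.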